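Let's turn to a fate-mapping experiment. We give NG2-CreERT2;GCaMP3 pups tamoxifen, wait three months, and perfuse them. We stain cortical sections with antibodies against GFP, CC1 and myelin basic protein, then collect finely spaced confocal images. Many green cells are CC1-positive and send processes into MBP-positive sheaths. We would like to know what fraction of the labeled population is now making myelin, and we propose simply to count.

Before trusting any count, ask whether you could see every kind of cell you meant to count. With these mice, you run into trouble when you pick cells in a live slice by the indicator's own glow. That glow drops as oligodendrocytes mature, so you mostly collect earlier stages, and even your CC1-positive cells are likely to be premyelinating.

But look at our staining list. We used an antibody against GFP, and it recognizes GCaMP3. We are looking at an amplified signal in fixed tissue, so a cell does not need bright native fluorescence to be counted. We can also see its sheaths for ourselves.

So we count in the ordinary way. Sample fields systematically, identify every GFP-positive soma, and follow its processes through the individual planes. Divide the number of cells connected to MBP-positive sheaths by the total number of labeled cells. Do that for each mouse, and then summarize across mice. The cells with sheaths are myelinating oligodendrocytes, just as they appear, and you can report the fraction as measured.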